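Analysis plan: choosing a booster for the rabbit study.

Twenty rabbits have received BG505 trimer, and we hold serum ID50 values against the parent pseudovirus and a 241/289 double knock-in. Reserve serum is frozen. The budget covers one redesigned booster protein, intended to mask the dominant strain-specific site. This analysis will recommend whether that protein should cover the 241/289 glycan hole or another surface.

The recommendation will wait for epitope assignment. The double knock-in contains P291S, which also blocks C3/V4 antibodies, so the existing titers could lead us to mask the wrong site.

**Measurements.** We will assay the parent alongside individual 241, 289 and 465 knock-ins, deletions of glycans 339, 363 and 392, and changes at 357–360 and 396. Reference hole antibodies and a broadly neutralizing antibody will serve as controls. Loss is defined as 100 × mutant ID50 / parent ID50 below 50%.

**Classification.**

| Pattern | Assignment |
|---|---|
| 241 loss, C3/V4 mutants tolerated | Hole, pending a footprint excluding fusion peptide |
| 357–360 or 396 loss only | C3-region |
| C3-region and 339/392 loss, 241 tolerated | C3/V4, regardless of 289 |
| C3-region and 465 loss, 241 and 289 tolerated | Provisional C3/465 |
| 289 loss only | Unresolved |

**Decision.** We will target the site supported in the most animals, counting components of mixed responses separately. Unresolved sera will not count toward the hole. Because T465N has not been shown to distinguish the two C3 sites, choosing between them will require Fab footprints.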